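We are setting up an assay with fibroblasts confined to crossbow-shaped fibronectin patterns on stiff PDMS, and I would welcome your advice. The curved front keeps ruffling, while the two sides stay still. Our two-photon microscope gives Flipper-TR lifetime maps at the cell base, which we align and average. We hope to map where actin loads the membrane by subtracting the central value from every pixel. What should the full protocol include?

Build your reference map from actin-arrested cells on the same crossbows. A single central value cannot serve, because membrane adhering to PDMS, as to glass, reads lower than free membrane, by something like 0.25 ns. A two-photon section also has thickness and picks up free membrane ascending at the boundary. Your planned map would thus show a 1–2 µm halo even along inactive sides.

1. Prepare untreated patterns alongside patterns given 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Keep only cells that still fill the shape, and use the same optical settings for both.
2. Acquire a basal time series and a section about 3 µm above it. Outline the upper plasma membrane to find the top-bottom offset on your instrument.
3. Assign sectors to protruding, stationary or retracting classes using limits of ±0.2 µm/min. Note ruffling separately, since a confined front can maintain a gradient without advancing.
4. For each sector, tabulate lifetime against distance d from the boundary, going 10 µm or farther if the pattern allows. At 5 µm you have not yet left the gradient.
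5. Take the halo's width from where the arrested profile stops falling, and map Δτ(d) = τ_untreated(d) − τ_arrested(d) for corresponding sectors.
6. Compare front and sides by slope and absolute lifetime interior to the halo. Wherever arrest spoils the shape match, fit the untreated data with the outermost 2 µm excluded.

Loading by branched actin should appear as a fairly straight ramp descending from the front over about 10 µm. The sides should show mostly halo, though this expectation is inferred and your subtraction will test it.

To validate the assay, verify that the halo and vertical offset persist in arrested cells while the ramp vanishes. Adding 85 µM CK-666 to otherwise untreated cells should shorten lifetimes and flatten the ramp somewhat. Label the map as a lifetime difference until you have a fibroblast calibration, since the dye also responds to lipid composition.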